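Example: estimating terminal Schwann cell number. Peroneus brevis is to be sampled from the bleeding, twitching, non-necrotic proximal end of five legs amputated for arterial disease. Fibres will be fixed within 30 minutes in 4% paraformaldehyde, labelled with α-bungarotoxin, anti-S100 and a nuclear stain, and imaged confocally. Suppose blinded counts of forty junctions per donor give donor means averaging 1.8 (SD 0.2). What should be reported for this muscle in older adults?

Let's follow a cell from the leg to the tally. It starts in a limb with arterial disease, where ischaemia or denervation could make Schwann cells sprout or migrate. But we are sampling bleeding, contracting proximal muscle, and counting nucleated cells, so a change of shape alone won't alter our number. To shift the mean by 0.3, disease would have to add or remove a cell at nearly one junction in three. Twitching doesn't exclude some chronic neuropathy, but that much change seems unlikely in this viable tissue. Surgery and 30 minutes before fixation leave too little time for division or cell clearance.

Next we fix, label and image. Paraformaldehyde holds the cells in place and retains S100, while bungarotoxin locates junctions independently. Faint processes could go unseen, but we only need the cytoplasm around each nucleus. Could we pick up extra nuclei? Muscle nuclei and capping fibroblast-like cells lack the S100 surround, confocal sections separate them in depth, and Schwann cells on the incoming axon can be excluded by position. Neither loss nor gain should be large.

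Finally, our 200 junctions become five donor means. The standard error is 0.2 divided by the square root of five, about 0.09, and multiplying by 2.78 gives a margin of 0.25.

We should report about 1.8 terminal Schwann cells per junction (between-donor SD 0.2, 95% confidence interval about 1.55 to 2.05, five donors). That is a reasonable estimate for older adult peroneus brevis, with the source stated as viable proximal muscle from amputations for arterial disease.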